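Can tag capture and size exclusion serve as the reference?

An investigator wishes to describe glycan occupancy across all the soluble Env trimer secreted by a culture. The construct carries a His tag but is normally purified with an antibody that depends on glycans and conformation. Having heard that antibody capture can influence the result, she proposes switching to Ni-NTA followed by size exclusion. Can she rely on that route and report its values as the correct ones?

Her concern is well founded. For BG505 SOSIP, capture with PGT145 yields occupancy more than 20% higher at a few sites than the tag route does. Some of these lie in gp41, distant from the apex where the antibody binds. Antibody-purified material alone can therefore make a site look nearly full when another preparation would show considerable vacancy. Other strains, antibodies and producer cells need not follow this pattern, and each calls for its own check.

The tag route is practical, does not depend on glycans, and gives a fair estimate for secreted trimer. To call it the more accurate route, however, goes beyond the evidence. The gap is most plausibly due to the antibody enriching well-glycosylated trimers. Yet the tag also captures monomers and dimers, and if poorly glycosylated ones spill into the trimer peak, its values would be too low. A disagreement alone does not show which route is responsible.

The sound procedure uses both.

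1. Divide a single harvest into two portions.
2. Purify one with the usual antibody.
3. Capture the other on Ni-NTA, separate the eluate by size exclusion, and collect the trimer peak. Without this separation, the sample is a mixture of assembly states.
4. Measure both under identical conditions, with enough replication to estimate error.
5. Compare the values at every site, however far from the epitope. An overall mean can look reassuring despite large local differences.
6. Where the preparations agree within error, accept either. Where they do not, repeat the comparison with another harvest, and report any reproducible gap as two values with the routes stated.

Had her aim been to characterize antibody-purified protein for later use, measuring that product and naming its route would suffice. Since she wants to describe all secreted trimer, she should keep the antibody column, add the tag route alongside it, and consult both before describing any site as full.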